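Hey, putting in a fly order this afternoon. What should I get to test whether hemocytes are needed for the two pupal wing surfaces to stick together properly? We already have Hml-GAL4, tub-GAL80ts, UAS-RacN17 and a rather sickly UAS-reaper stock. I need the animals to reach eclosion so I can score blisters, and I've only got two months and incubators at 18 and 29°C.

I'd order UAS-hid, a second hemocyte driver such as srpHemo-GAL4, and srpHemo-3xmCherry to see the cells independently of GAL4. Add UAS-GFP and w1118 if you lack them, and He-GAL4 as a spare driver. Hml-driven hid removes most hemocytes and can give viable adults, so it should replace your sickly reaper stock. Check that your driver is the HmlΔ version, and order that too if it isn't. Choose insertions on a different chromosome from your GAL80ts where possible.

Time is the constraint, with generations taking about 19 days at 18°C and eight or nine at 29°C. Start crossing Hml-GAL4 to RacN17 and to reaper males now, and begin combining the driver with GAL80ts, ordering a double balancer if needed. Build stocks in a warm room if you can, as 29°C reduces fertility. When hid arrives, cross it directly to Hml-GAL4 for an answer in one generation. RacN17 is a useful test of migration, but a negative result means little if hemocytes still reach the wing.

If continuous ablation kills too many pupae, use GAL80ts, rear at 18°C and shift to 29°C in early to mid third instar. That allows a day or two for killing before pupariation. Shift another batch as white prepupae for later depletion. Use GAL80ts with srpHemo-GAL4 from the outset, because embryos need their hemocytes. Depleted pupae often die of infection, so uncrowded vials with antibiotic food should improve eclosion.

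Score about 100 adults per genotype alongside driver-only and UAS-only controls at the same temperatures, and confirm depletion in a few pupal wings. Count and open dead pupae, since survivors may be the least depleted. Look at wings just after expansion and again a day or two later, because hemocytes also clear the wing epithelium after eclosion, and failed bonding then could be mistaken for a pupal adhesion defect.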